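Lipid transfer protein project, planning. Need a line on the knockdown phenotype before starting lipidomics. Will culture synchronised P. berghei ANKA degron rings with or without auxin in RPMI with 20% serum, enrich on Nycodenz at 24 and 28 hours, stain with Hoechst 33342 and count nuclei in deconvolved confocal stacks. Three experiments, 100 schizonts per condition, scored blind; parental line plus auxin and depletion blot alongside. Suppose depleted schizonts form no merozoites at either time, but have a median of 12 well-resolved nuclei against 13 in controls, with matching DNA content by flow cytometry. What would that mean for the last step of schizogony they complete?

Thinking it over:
My tempting line is that they finish nuclear division and fail only at segmentation, so I should see how much of that these measurements support. Could they simply be slow? P. berghei schizonts generally stay unruptured in static culture, so controls should wait at the endpoint while laggards catch up. Near-normal counts with no merozoites at either 24 or 28 hours favour a block. The parental line covers auxin toxicity, and the blot covers depletion, although residual protein could still support earlier steps.

Nycodenz might select the most developed parasites and hide some that arrested early. That limits my statement to recovered schizonts, but it cannot explain why those lack merozoites. Nor does 12 against 13 suggest a missed final round of replication or segregation, which should produce a much larger deficit in DNA content or count.

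What bothers me is the word nuclei. Hoechst shows DNA, and Plasmodium keeps its nuclear envelope through mitosis. Separating the genomes and dividing the envelope around them are distinct events. Twelve well-resolved masses could be twelve independent nuclei, or some could be lobes joined by thin, DNA-free bridges of envelope. Deconvolution cannot recover an unstained membrane, and flow cytometry gives the same total either way. In controls, packaging into separate merozoites vouches for fission, but I lose that assurance in precisely the cells I care about. With a lipid transfer protein depleted, faulty envelope remodelling is a credible risk alongside failure to build the inner membrane complex or invaginate the plasma membrane, and those alternatives would steer my interpretation of the lipidomics differently.

I'll write that depleted schizonts replicate their DNA and segregate it into a near-normal number of masses but form no merozoites, with nuclear envelope fission undetermined. I'm quite sure of segregation as the last demonstrated step. Before claiming completed karyokinesis, I would need serial-section electron microscopy of the 28-hour sample to follow the envelopes between neighbouring masses.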